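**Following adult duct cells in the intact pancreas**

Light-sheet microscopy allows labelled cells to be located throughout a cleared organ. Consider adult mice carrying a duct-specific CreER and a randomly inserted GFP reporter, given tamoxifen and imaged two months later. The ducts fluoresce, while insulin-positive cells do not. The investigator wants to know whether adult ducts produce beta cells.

Dark cells may reflect the reporter's limitations. In postnatal olfactory epithelium, CAG-CAT-EGFP can skip receptor neurons amid labelled cells with P0-Cre or Wnt1-Cre, whereas P0-Cre with ROSA26-lacZ marks some.

Repeat the tracing with a ROSA26-targeted reporter as well as another driver. Before accepting a negative, require germline Cre to label nearly all beta cells at the imaging age. Separately, confirm efficient duct recombination after adult induction, which germline controls cannot test. Results vary among laboratories and may not extend to pancreas, so run these checks under your own clearing conditions.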